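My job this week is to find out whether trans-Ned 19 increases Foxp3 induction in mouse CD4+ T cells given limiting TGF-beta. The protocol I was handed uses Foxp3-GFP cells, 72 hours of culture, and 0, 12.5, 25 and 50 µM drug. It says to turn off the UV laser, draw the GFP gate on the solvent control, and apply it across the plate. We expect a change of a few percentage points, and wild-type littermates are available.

A few points is small enough for the compound's own fluorescence to supply the whole answer. Turning off UV doesn't guarantee that trans-Ned 19 stays out of the GFP detector. If it brightens Foxp3-negative cells, the solvent gate will hand me a tidy, repeatable dose curve with no induction behind it. Only one group's observations support this, so I need to see what our machine does.

That means adding littermate cells to the plate at 0, 12.5, 25 and 50 µM. They get the same stimulation, TGF-beta, 72 hours, washes and voltages. From them I'll draw four gates, each leaving 0.5% of its wild-type sample above the line, and read each reporter well through the gate for its concentration. Should I quote brightness, I'll first subtract the same-dose wild-type median in linear units.

If the littermate cells don't move at any dose, the protocol's single gate is fine. If an increase outlasts matched gating, I'll test it by Foxp3 qPCR and with BZ194. I also want a proliferation readout, since my top dose can slow division.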